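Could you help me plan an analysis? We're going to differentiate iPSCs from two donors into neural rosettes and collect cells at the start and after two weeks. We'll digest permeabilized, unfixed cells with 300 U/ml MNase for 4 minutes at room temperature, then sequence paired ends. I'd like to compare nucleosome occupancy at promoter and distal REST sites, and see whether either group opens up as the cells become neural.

A quick analysis could announce that REST sites lose a nucleosome when all you have seen is an unidentified central signal fading. These sites can release fragments of around 122–137 bp from the motif, and the routine 130–200 bp filter admits the longer ones. Here is what I would do.

1. Plot length against distance from the motif for each donor, stage and site class. This matters most, because it shows whether a central cluster enters your window and where to cut. Your digestion suits the sizes I'm quoting, but they reflect averages from only one iPSC line and its neural progenitors, so I can't promise them for your donors.

2. If there is overlap, try 162–188 bp for the flanking nucleosomes, using the same limits across samples. Yes, that drops the familiar 147 bp reads. You want to see arrays that are clearly distinct from the central peak.

3. Profile the 122–137 bp class alongside them. Please don't call the motif open because the long fragments avoid it. A fragile nucleosome could be sitting among the reads you excluded.

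4. Set aside cells at both stages for REST ChIP, and for H3 ChIP after your light digest and a heavier one. There is no agreement across labs on whether central signal of this kind comes from the factor or a nucleosome. If H3 is present but sensitive to digestion, lean toward a fragile nucleosome. If you find REST and no H3, lean toward a footprint.

5. Judge REST loss from its ChIP. The center can fade during differentiation while the average arrays hold steady, although unchanged REST arrays are known only in that same line. Whether they last without REST remains to be shown.

If the plots show no intrusion, run your usual analysis. If they do, present the arrays and the "central fragments" separately, and keep that neutral name until the ChIP is in.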